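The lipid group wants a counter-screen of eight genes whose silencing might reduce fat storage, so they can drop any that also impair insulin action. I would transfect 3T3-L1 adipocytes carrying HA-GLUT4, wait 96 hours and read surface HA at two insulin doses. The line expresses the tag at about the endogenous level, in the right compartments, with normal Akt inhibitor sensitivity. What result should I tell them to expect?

This job treats an unchanged surrogate as reassurance, although the surrogate earned its reputation with a different treatment. Whenever that happens, a harmless intervention and an unresponsive detector can give the same answer, since nothing has shown that the detector would react.

Our surrogate is surface HA, proven against an acute inhibitor and now asked about gene silencing. I expect that most of the eight could look clean whether or not they are. The group might then advance a target that damages native GLUT4 traffic.

That is a real possibility, because a GLUT4 reporter with all our line's qualities can largely fail to register knockdown effects on the endogenous protein. This is known for one construct, has no established explanation, and doesn't apply to every gene, so I can't predict which targets would slip through.

With just eight genes, I'll test them all in parental adipocytes by surface GLUT4 antibody staining at 0, 0.5 and 100 nM insulin. If the group wants the reporter for later rounds, I'll run about ten known regulators through both lines, with endogenous transferrin receptor alongside. Its GLUT4 responses should track the parental ones with a slope near one and little excess scatter. No target gets called harmless to GLUT4 traffic until it has been negative in parental cells too.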